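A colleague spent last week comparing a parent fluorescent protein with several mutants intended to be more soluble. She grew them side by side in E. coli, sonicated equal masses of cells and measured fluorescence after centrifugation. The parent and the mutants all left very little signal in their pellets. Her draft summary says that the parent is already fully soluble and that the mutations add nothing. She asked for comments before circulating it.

Every sample was sonicated before the spin, and that could explain why they look alike. Fluorescent proteins can aggregate without going dark, and sonication can shift the aggregates into the supernatant. A poorly soluble parent could therefore score as well as an improved mutant.

She should withhold the conclusion and extract matched replicate pellets with mild detergent alone. Each gets 4 mL of B-PER per gram, 15 minutes of gentle rocking at room temperature, and a 10-minute spin at over 20,000 × g. After resuspending each pellet to its supernatant's volume, she should read both fractions in the linear range and subtract empty-vector background. The score is S/(S + P), where S is supernatant fluorescence and P is pellet fluorescence. An mEGFP control must extract well, or bright pellets may just contain unbroken cells.

Support for this approach is anecdotal and not every lab sees the effect, so she should also sonicate half of each culture. If mEGFP extracts fully both ways while the parent needs sonication, the parent is probably aggregating.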